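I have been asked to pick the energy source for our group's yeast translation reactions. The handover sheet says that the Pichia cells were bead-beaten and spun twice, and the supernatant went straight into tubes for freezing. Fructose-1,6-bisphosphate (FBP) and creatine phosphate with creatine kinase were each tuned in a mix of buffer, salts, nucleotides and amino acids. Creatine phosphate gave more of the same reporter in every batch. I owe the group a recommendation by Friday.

Most people would simply take the higher yield, and I see no reason to differ. I would hesitate if the lysate had been gel-filtered or dialysed, because that probably strips out small molecules needed for glycolysis and can handicap FBP. I would then remake it crude before choosing. But our supernatant went directly from centrifuge to freezer, so FBP has already competed with those molecules present. Both recipes were tuned, and the ranking holds across batches. I will recommend creatine phosphate with its kinase and write up that recipe.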